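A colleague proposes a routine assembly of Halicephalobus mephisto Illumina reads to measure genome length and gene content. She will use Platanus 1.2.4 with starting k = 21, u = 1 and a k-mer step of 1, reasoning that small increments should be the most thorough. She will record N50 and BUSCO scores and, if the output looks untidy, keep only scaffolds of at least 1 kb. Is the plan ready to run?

The plan needs a different step size and a different fallback.

With these Platanus settings, a step of 1 shatters the H. mephisto assembly, whereas steps from 2 to 30 give contiguous results. Shattering changes the content as well as the size of the pieces. At a 200 bp cutoff, she should expect about one and a half times the proper length, with up to a tenth of the real sequence absent. Most of the surplus sits in fragments shorter than 1 kb, but removing them leaves the draft undersized and takes real genes away. Both of her measurements would be wrong before and after the cleanup.

Her quality scores would not explain the trouble. N50 and BUSCO completeness would look poor without showing any inflation. BUSCO duplication does rise in shattered Platanus output, but it fails to do so with SOAPdenovo2, so it is not a general safeguard.

The revised procedure is as follows.

1. Count k-mers in the raw reads and obtain a heterozygosity estimate from GenomeScope. It should be near 1%, or about ten differences per kilobase.
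2. Assemble at several steps, such as 3, 15 and 25, holding the other settings fixed.
3. For every run, add up the scaffolds of at least 200 bp, then those of at least 1 kb, and compare the sums.
4. Align the reads to each 200 bp set with BWA-MEM and call SNPs with BCFtools. Divide the SNP count by the number of bases in that set.
5. Set aside any run whose length falls sharply at the higher cutoff and whose SNP rate is far below the GenomeScope figure. She should not try to rescue it by purging supposed alleles, since separately assembled alleles are only one possible source of that signal.

She should replace any failed run with one from another setting or assembler, and take her measurements from a contiguous assembly that passes.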